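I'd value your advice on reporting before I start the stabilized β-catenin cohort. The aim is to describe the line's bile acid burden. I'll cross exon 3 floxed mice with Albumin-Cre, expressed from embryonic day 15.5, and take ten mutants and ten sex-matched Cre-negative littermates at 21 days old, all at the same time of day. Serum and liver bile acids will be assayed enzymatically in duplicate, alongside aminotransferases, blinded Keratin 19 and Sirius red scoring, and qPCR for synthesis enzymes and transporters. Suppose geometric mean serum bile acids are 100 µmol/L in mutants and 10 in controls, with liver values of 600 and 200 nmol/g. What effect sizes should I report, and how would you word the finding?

My first thought is that Albumin-Cre acts while the liver is still developing, so stabilized β-catenin could disturb duct formation and hepatocyte maturation, raising bile acids indirectly. That could explain much of the phenotype, and it would matter if the claim were that β-catenin directly controls bile acid synthesis. But the aim is to describe this line, and developmental effects are part of what the line does. They don't bias that comparison.

I also wonder about liver size, since these mutants may have enlarged livers. That leaves the concentration per gram valid, but I would record liver and body weights and calculate content per liver separately if I wanted to discuss total amounts.

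I would report geometric mean ratios of 10 for serum and 3 for liver, assuming the liver values are also geometric means, with 95% confidence intervals calculated on the log scale and back-transformed. My wording would be: "At 21 days, mice with Albumin-Cre-driven β-catenin stabilization had serum bile acid concentrations tenfold those of Cre-negative littermates (100 versus 10 µmol/L) and hepatic concentrations threefold those of littermates (600 versus 200 nmol/g; ten mice per group), consistent with cholestasis." I would present the aminotransferases, histology and qPCR as accompanying features of that phenotype.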